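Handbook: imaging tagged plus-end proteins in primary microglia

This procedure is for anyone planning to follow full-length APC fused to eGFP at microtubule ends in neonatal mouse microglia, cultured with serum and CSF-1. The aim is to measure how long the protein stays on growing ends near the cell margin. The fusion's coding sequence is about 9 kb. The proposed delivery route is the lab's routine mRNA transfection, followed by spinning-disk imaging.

1. Choose delivery by the cargo. Defaulting to mRNA overlooks a simple option when the reporter is compact, because single-stranded AAV-DJ gives trackable plus-tip signal in these cultures in two days, with results that differ between labs and call for a first-run check. AAV packages only about 4.7 kb, however, including the promoter and other elements. A 9 kb fusion will not fit, however effective the capsid or permissive the cells, so mRNA is the right choice.

2. Plate the shaken-off microglia on collagen IV-coated glass in their normal medium. They need to attach and spread so that the margin lies in one focal plane.

3. Transfect the capped, polyadenylated transcript by the routine procedure. It is translated directly in the cytoplasm and has no capsid to fit inside.

4. Return the dishes to the incubator for the usual interval, which allows the fusion to accumulate and eGFP to mature.

5. Film the cell margins at 37 °C with the standard spinning-disk settings, and calculate each residence time as the number of frames on a growing end multiplied by the frame interval.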